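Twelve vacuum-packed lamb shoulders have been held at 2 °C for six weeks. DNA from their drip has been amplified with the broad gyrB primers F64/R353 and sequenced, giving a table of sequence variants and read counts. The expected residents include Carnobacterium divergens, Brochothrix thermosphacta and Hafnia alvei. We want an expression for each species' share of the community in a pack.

Start with the templates. In Firmicutes, these primers copy both gyrB and its paralogue parE. If a species yields T reads, with fraction f from parE, its gyrB count is T(1 − f). Since f is about 0.8 for Brochothrix, 0.7–0.95 for Carnobacterium and zero for Hafnia, counting only gyrB imposes unequal, severalfold losses that normalising cannot cancel. Recover T by assigning reads against both genes:

Share = (species' gyrB + parE reads) / (all gyrB + parE reads).

Two targets need not double the yield, so do not halve T. It tracks abundance only approximately, which you should check with a mock community.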